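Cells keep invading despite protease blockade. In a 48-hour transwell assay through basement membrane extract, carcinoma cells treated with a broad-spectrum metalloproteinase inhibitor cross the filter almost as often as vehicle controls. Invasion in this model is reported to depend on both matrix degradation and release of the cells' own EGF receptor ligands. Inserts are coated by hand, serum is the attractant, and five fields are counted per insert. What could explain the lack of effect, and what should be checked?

Most likely, your cells can cross without needing metalloproteinases. Basement membrane extract is much less crosslinked than native matrix, so cells can squeeze through, especially where hand coating leaves thin patches. Serum also supplies attractants that can bypass the need for shed EGF receptor ligands.

Check the barrier first by comparing coated and uncoated inserts, with and without inhibitor, alongside a noninvasive line. If that line crosses, or coating barely reduces passage, use a thicker layer, applied cold with chilled tips, or precoated inserts. Read at 16 to 24 hours to limit proliferation, and count the whole membrane, since five fields can misrepresent patchy invasion.

Next, starve the cells overnight and compare your usual attractant with 0.5 to 1% serum. Inhibition that appears in low serum and is rescued by EGF points to serum bypass. Cetuximab will show whether human cells need the receptor at all.

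The inhibitor could also be underperforming. Put fresh compound in both chambers and confirm that it lowers amphiregulin or TGF alpha release in your assay medium over the full incubation. Even renewed daily, batimastat or GM6001 can leave slow, constitutive ADAM17-dependent shedding largely intact, though this may not hold for these ligands. If release persists, knock down ADAM17 with two independent shRNAs, confirm depletion, and compare release and invasion with a non-targeting control before ruling it out.

If shedding is blocked and cells still cross a sound barrier in low serum, try acid-extracted collagen I at 2 to 3 mg/ml. It retains the crosslinking that pepsin-treated collagen loses, making it a stricter test of protease dependence.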